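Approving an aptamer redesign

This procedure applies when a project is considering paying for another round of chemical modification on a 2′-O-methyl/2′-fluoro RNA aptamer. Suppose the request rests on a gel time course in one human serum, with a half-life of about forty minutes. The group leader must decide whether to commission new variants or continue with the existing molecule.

A quick approval would blame the molecule for a result that also depends on the serum. Half-lives for this chemistry range more than tenfold across human sera.

1. Repeat the test in the original serum and at least three others, identically handled and not heat-inactivated, to see whether the loss is general.

2. Include an approved aptamer's oligonucleotide with similar chemistry and matching PEG status. It shows whether rapid decay is specific to the candidate, but sets no acceptance limit.

3. Incubate duplicates at 37 °C, measuring full-length material at 0 and 15 minutes and 1, 4 and 24 hours to capture fast and slow decay. Estimate half-lives or lower bounds.

4. With a severalfold spread, try retaining the panel and reporting each serum's ranking separately, since an average conceals the extremes.

5. If the original serum stands out, test fresh collections, including its donor's where possible. The donor's own blood, the processing, the storage and a contaminant are all candidate explanations.

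6. Hold the redesign order until you know whether rapid decay recurs in fresh samples.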